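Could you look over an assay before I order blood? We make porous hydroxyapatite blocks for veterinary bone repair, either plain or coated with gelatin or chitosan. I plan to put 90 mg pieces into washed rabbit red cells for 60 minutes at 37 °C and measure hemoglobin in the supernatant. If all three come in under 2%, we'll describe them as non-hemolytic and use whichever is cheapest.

Add a 24-hour measurement before making that claim. A porous ceramic can spare red cells for an hour and destroy many within a day, with coating differences appearing only at the later reading. That is known for a silicate ceramic with human cells, and whether your combination does it is an open question, so test it directly.

1. Prepare three tubes per block type for 1 hour and another three for 24 hours, using sterile isotonic buffer and equal loading.
2. Include untreated cells, water-lysed cells and blocks without cells at each time. Start again with fresher blood if the untreated cells lyse appreciably.
3. Spin twice, read absorbance at 541 nm minus 700 nm, and subtract the corresponding blank.
4. Calculate 100 × (sample − untreated)/(water-lysed − untreated) within each time.
5. Hold dilute lysate for a day with and without each block. If a block removes hemoglobin signal, switch to counting intact cells.

Present both results, and let price decide among the blocks that still show little lysis at 24 hours.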